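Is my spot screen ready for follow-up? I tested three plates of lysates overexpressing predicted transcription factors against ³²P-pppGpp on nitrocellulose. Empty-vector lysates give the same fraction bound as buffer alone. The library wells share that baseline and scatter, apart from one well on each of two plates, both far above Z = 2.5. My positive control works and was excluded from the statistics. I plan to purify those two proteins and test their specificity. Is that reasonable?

Yes, go ahead with those two.

The time to worry about testing specificity only on hits is when GTP-binding proteins contribute appreciable signal. They can raise the lysate baseline or, when overexpressed, spread out a plate's values until a selective binder slips under the threshold. In that case it is worth screening every well both with and without 100 µM unlabeled GTP and accepting hits from either pass.

Your empty-vector lysate reads the same as buffer, so host proteins are holding no measurable probe. The other library wells also scatter no more than buffer does, which means there are no moderately raised wells being obscured. GTP would have essentially nothing to suppress, and another complete pass is unlikely to repay the material.

Respot the two positives, verify the clones and purify the proteins. Measure fraction bound across a protein dilution series to estimate each Kd, then compete with unlabeled pppGpp and GTP. Include millimolar GTP if you want to argue that binding is selective under cellular conditions.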